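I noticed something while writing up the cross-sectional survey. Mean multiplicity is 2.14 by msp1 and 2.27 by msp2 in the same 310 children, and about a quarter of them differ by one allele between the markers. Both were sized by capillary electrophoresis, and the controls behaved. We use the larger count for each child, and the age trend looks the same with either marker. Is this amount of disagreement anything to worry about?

No, that is ordinary agreement for these two markers. A difference of 0.13 in the means is small, and a one-allele discrepancy in a quarter of children is unsurprising when the average child carries about two clones. With well-behaved controls and the same age trend from both markers, I wouldn't rerun anything.

The markers aren't expected to match child by child. Two clones can share an allele size at msp1 and differ at msp2, or the reverse, and a minority clone near the detection limit may amplify in one reaction and miss the other. In many populations msp2 is the more diverse marker, which would fit its slightly higher mean.

Taking the larger count for each child is the usual convention, and it makes sense because each marker tends to miss clones. The result is best described as a minimum number of clones detectable in that blood sample. Your combined mean will be somewhat higher than either single-marker mean, so when you compare with other surveys, use the figure that matches their method, such as your msp2 value against a study that typed only msp2.

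For the paper, give the mean for each marker and the combined mean with confidence intervals, along with the proportion of multiclonal infections. State your peak height threshold, stutter rule and allele bin width in the methods. The number of distinct alleles and expected heterozygosity for each marker are also worth including, since they come from data you already have and show readers how well each marker separates clones.

You could cover the disagreement with something like this: "Multiplicity was defined as the larger number of alleles detected at msp1 or msp2. Counts differed by one allele in approximately a quarter of children, and the association with age was similar when each marker was analysed separately." Put the two single-marker age analyses in the supplement, and carry on with the write-up.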